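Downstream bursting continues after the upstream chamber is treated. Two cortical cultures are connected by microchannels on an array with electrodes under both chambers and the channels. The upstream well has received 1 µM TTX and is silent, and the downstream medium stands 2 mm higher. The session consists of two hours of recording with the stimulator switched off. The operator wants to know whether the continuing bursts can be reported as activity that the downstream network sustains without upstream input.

Yes, they can, and TTX is a suitable silencer here. It causes trouble when an experiment depends on stimulating axons in the channels, because it may reach those segments and abolish the evoked response. Such experiments need upstream synaptic blockers instead. This session delivers no pulses, so the incoming axons do not need to remain excitable.

Continue as planned. Maintain the height difference, omit the first 20 minutes after dosing, and confirm that the upstream electrodes stay quiet. Then compare downstream bursting with its baseline and with a sham medium exchange.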